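Can a cell look better merely because its neighbour does worse? When mutant and normal B cells compete in one mouse, the mutants can slow their neighbours' division. The gap then overstates the mutants' own gain, so immunologists compare each population with its counterpart in all-normal mixtures. Any intervention that reaches the benchmark contributes to both sides of a comparison.

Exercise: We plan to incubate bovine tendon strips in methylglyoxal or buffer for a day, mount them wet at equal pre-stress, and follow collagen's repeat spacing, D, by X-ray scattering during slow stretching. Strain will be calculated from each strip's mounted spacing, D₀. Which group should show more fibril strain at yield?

Solution: D₀ corresponds to the normal cells, a benchmark exposed to the intervention. In rat-tail tendon, methylglyoxal can shorten it by 1–2 nm, against a native extension to yield of about 2.4 nm. If bovine tendon behaves similarly, which needs checking, treated strips will show more strain even if both groups finish at the same spacing.

No additional control group is needed, because scattering already gives both quantities in nanometres. Compare D₀ between groups first. If the shift is appreciable beside control extension, compare absolute D at yield and stiffness in MPa/nm, keeping percentage strain secondary. Conclude that treated fibrils reach a longer spacing only if absolute D says so.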